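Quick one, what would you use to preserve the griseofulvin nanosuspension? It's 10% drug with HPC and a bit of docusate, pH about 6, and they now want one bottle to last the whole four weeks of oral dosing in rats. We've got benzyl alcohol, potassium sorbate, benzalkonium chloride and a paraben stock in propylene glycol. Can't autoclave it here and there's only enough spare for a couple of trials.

I'd use 0.2% potassium sorbate and lower the pH to about 4.5 with dilute citric acid. Sorbate is weak at pH 6, but griseofulvin is neutral and docusate stays charged at 4.5, which is fine for oral dosing. The main risk is flocculation from the added salt.

- Use your second trial for parabens, about 0.1% methyl plus 0.01 to 0.02% propyl, which are the better choice if the pH must stay at 6. Keep propylene glycol to about 1 to 2%, as it can encourage crystal growth. Some paraben may also adsorb to the particles.
- Skip benzalkonium chloride, which pairs with docusate and is likely to aggregate the suspension.
- Leave benzyl alcohol aside, since the roughly 1% needed could promote ripening.

Add the preservative slowly with stirring to 1 to 2 mL per trial. Compare size, microscopy and redispersibility with untreated stock immediately and after a week, including a portion cycled between fridge and room temperature. That only shows physical compatibility, so get a microbial challenge test if possible, or at least counts during use.

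Keep the bottle refrigerated and dark, pour off each day's dose rather than dipping in the gavage needle, and give controls the same preserved vehicle. If both trials fail, ask to use cleanly prepared, refrigerated daily aliquots, ideally made weekly.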